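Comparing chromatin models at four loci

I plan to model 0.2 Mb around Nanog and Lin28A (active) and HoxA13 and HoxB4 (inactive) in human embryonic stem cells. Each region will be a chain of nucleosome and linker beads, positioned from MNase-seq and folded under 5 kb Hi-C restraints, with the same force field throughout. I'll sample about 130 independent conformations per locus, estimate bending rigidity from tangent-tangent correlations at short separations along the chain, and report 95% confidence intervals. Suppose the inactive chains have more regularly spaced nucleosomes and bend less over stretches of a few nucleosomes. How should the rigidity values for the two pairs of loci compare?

HoxA13 and HoxB4 should have higher bending rigidities than Nanog and Lin28A.

A chain that bends less over a few nucleosomes keeps its direction for longer, so its tangent-tangent correlation falls more slowly with separation. In the usual worm-like chain description, that correlation decays as exp(−s/Lp), where s is distance along the chain and Lp is the persistence length. Bending rigidity is Lp multiplied by the thermal energy, kT, so slower decay gives a larger value.

Could the ranking depend on how the correlations are converted to rigidity? An exponential fit, an initial slope and a mean bending angle can give different absolute numbers, because a nucleosome chain is not an ideal worm-like chain. To reverse the order, though, the correlation curves would need to cross within the range analysed. Here the inactive chains bend less over the very separations being fitted, and all four loci are analysed in the same way, so each of these estimators should rank them as stiffer.

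With about 130 independent conformations per locus, each containing roughly a thousand nucleosomes, the confidence intervals should be fairly narrow, although the size of the gap depends on how much the bending differs. Because the force field is shared, the greater effective stiffness of the two inactive models arises from their nucleosome positions and contact restraints, consistent with their more regular spacing.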